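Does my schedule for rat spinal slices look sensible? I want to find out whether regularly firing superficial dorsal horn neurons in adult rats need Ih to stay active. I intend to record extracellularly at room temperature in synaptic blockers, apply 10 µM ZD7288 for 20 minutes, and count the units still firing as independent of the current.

Best answer: Twenty minutes may leave enough Ih to sustain firing. In the superficial dorsal horn of 500 µm adult mouse slices at 22 °C, that concentration can need well over an hour for near-complete block. The timing in rats is unproven, so start with 90 minutes and check it. In a few drug-treated and vehicle-treated cells, step from −62 to −132 mV for 1.5 seconds every five minutes, measuring steady-state minus instantaneous current. Score firing once that current is nearly abolished in drug and still steady in vehicle.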